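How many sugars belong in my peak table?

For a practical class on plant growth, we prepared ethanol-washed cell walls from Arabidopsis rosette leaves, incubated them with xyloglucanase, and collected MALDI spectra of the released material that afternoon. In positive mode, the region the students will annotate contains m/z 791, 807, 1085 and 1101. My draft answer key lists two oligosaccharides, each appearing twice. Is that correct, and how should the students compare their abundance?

Yes, your key is right. Hex₃Pent₂ gives a sodium adduct at 791.24 and a potassium adduct at 807.22. Hex₄Pent₃ gives the corresponding ions at 1085.34 and 1101.31. Neutral sugars readily pick up both metals from tissue, reagents and glassware.

There is a setting where that spacing deserves more work. Free xyloglucan oligosaccharides that accumulate in germinating seeds lacking α-xylosidase can carry an extra oxygen. Its 15.995 Da increment looks like the 15.974 Da metal difference on a routine MALDI-TOF, so such extracts need negative-mode LC-MS/MS.

What decides your case is that you washed away the soluble sugars and then released new fragments with an enzyme on the day of measurement. The conventional assignment suits that kind of sample, and you need no further run.

Have the students add the areas at 791 and 807, do likewise for 1085 and 1101, and take the ratio of the totals. They should call it a signal ratio, since sugars of different sizes need not respond equally.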